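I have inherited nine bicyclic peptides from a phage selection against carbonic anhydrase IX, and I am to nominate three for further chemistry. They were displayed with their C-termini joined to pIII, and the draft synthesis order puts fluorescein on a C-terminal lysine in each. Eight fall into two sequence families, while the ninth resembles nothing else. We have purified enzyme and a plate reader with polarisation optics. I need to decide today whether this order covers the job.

I should order all nine in three forms: unlabelled, N-labelled and C-labelled, with short spacers and no other differences. If that costs too much, I will keep the unlabelled set and one labelled set.

The draft assumes that room for pIII means room for fluorescein. But a dye has different chemistry, and multiple copies on phage could have concealed an attachment penalty. A nanomolar bicycle could read as micromolar, and I would see only a tidy curve. If that happened to the ninth peptide, I would lose a whole family.

I will titrate enzyme into about 1 nM of each conjugate and fit with the quadratic binding equation. My nominations, though, will rest on the unlabelled peptides, measured by tracer competition with a full equilibrium fit. Any that bunch near the enzyme concentration or fail to compete will go to surface plasmon resonance.

There is too little evidence to predict which conjugates, if any, will mislead me. I will call a hit weak only when its unlabelled form says so.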